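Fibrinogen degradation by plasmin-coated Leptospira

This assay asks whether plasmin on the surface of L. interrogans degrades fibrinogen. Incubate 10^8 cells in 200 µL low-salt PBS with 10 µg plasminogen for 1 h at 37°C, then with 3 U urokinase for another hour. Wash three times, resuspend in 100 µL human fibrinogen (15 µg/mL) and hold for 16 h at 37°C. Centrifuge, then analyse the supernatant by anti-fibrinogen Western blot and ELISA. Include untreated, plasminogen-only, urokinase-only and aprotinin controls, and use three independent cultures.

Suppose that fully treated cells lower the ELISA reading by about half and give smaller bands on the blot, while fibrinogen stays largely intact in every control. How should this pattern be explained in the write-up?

Of the 10 µg of plasminogen added, a small fraction binds the bacteria and most remains dissolved. Urokinase activates both pools, so free plasmin could in principle follow the cells into the digestion. If each wash leaves roughly 10–20 µL out of 1 mL, however, three washes reduce that pool to about 10–100 pg. Even 0.1% retention on the cells would supply 10 ng, at least a hundred times more. Washing would have to be poor for carry-over to compete. Some bound plasmin may detach during the 16 hours, but that is still enzyme the bacteria captured and delivered.

The 1.5 µg of fibrinogen can then remain intact in solution, be cleaved, or leave with the pellet or tube wall. Leptospira binds fibrinogen, so adsorption could lower the ELISA reading. However, the control cells offer essentially the same surface without much loss, and adsorption would neither generate smaller bands nor be expected to respond to aprotinin. Soluble fragments reach both assays and retain some epitopes, so a halved ELISA signal need not mean that exactly half the molecules were cut.

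The write-up should state that L. interrogans binds plasminogen, which added urokinase converts to cell-associated plasmin capable of degrading human fibrinogen. The smaller bands demonstrate cleavage, while the need for both reagents and the inhibition by aprotinin identify plasmin as responsible. The controls also show little endogenous proteolysis or plasminogen activation under these conditions. The ELISA result is best reported as an approximately 50% loss of immunoreactive fibrinogen.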